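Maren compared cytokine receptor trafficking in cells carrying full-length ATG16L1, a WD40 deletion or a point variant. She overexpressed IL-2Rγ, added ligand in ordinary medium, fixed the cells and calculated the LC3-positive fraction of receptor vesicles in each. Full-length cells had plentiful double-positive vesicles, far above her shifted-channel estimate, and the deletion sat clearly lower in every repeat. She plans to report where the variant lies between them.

Her plan is sound. Ligand-only imaging misleads when a receptor meets LC3 too briefly to lift any genotype above background, as probably happens with IL-10RB. That situation calls for bafilomycin A1 pretreatment. Here, the full-length cells already show abundant IL-2Rγ overlap and the controls separate, so there is no hidden signal that she needs a drug to recover. She should keep her conditions, calculate (variant − deletion)/(full-length − deletion), and report the result with its spread across repeats and the total vesicle counts.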